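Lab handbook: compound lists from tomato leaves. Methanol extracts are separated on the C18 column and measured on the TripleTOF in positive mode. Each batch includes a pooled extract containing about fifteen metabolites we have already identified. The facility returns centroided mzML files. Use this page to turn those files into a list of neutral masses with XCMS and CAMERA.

1. List the known metabolites' co-eluting adducts and fragments from raw spectra, including weak and early compounds. These are your benchmark, because CAMERA needs two related ions to calculate a mass.
2. **Switch off the prefilter.** Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adjusting peak width to the column. The default demands three scans reaching 100, which can remove most companions while sparing [M+H]+, so the table looks deceptively complete. Lowering `snthresh` cannot help, because it acts later.
3. Tighten either threshold only while the listed ions survive. This trims the extra features and processing time.
4. Run `groupFWHM`, then annotate with and without `groupCorr`. Lower its cutoff if known pairs separate, since true adducts can differ in shape.
5. Count correct masses, and trace failures to detection, grouping or adduct rules. Overlay chromatograms to exclude neighboring compounds.
6. Retain lone features as tentative [M+H]+ ions, because some compounds will still be missed.

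Evidence for these settings is narrow, so compare the prefilter on and off using the pool.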